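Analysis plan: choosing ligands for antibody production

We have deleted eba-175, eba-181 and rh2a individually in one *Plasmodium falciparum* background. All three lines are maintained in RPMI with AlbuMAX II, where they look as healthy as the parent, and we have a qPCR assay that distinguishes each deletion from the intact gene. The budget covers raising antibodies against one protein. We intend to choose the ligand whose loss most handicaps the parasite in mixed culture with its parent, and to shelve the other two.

No ligand will be shelved on AlbuMAX data alone. A deletion that seems almost free in AlbuMAX can be several times more costly in human serum, so the ranking could depend on the supplement.

One RPMI base will be divided and supplemented with either 0.5% AlbuMAX II or 10% non-immune, blood-group-compatible serum. Every line will spend two cycles alone in each medium. Synchronized rings of each knockout will then be mixed 1:1 with the parent in replicate wells, with both media run in parallel on matched erythrocytes.

Using qPCR calibrated on known DNA mixtures, we will measure the knockout fraction p at mixing and every cycle for seven cycles. The cost s is minus the slope of ln[p/(1−p)] against cycle, using quantifiable points only. We will test the cycle-by-medium interaction and rank the ligands separately in each medium.

A substantial cost in either keeps a candidate under consideration. Evidence across ligands is sparse, so we will confirm our choice with an independent clone, another serum pool and another erythrocyte donor before ordering antibodies.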